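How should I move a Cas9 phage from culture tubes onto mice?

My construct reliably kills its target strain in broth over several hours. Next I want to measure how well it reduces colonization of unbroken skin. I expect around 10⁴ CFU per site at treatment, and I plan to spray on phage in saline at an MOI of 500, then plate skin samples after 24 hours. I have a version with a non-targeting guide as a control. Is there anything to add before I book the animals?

Replace the saline spray with a hydrogel. Your phage only delivers instructions, and the bacterium has to produce the Cas9 and guide that kill it. A light spray evaporates in about a quarter of an hour, and dried cells probably express the payload poorly. You could therefore see no killing even with 500 particles per cell, however well they adsorb.

Start with a sterile aqueous gel that has no antimicrobial additives, and verify that it neither inactivates the phage nor harms your bacteria.

Work out particles per site as MOI × CFU at treatment, and stock titer as that dose divided by stock volume. You need 5 × 10⁶ particles, or 10 µL at 5 × 10⁸ per mL. Stir this gently into roughly 40 µL of gel just before use. These volumes are starting points. Prepare the non-targeting phage and a phage-free gel the same way, because wet skin can support different growth.

With the mouse anesthetized, dispense from a positive-displacement pipette and spread over all the colonized skin. Do not let it air-dry. Have each mouse recover by itself without loose bedding before it goes back to its cage.

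The most useful check is a pilot in which you time how long the site remains moist and compare that with your broth killing time. If evaporation or grooming cuts it short, increase the gel or fit a non-absorbent cover in all groups. Collect the bacteria on any cover when you harvest.

Report killing as the non-targeting group's mean log₁₀ CFU minus the targeting group's, within one vehicle. If it is near zero, look at hydration before changing dose or guide.

The evidence is limited, and the expression mechanism is inferred, so gel might also work by holding phage against the bacteria. Running both phages in saline too will tell you whether the vehicle makes a difference.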